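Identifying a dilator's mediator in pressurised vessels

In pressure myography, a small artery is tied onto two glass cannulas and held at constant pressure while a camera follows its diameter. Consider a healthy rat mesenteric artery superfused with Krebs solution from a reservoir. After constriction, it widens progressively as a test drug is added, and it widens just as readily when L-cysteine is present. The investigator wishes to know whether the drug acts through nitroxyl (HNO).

The answer depends on what is in the reservoir. Without a chelator, cysteine can fail against genuine HNO donors, making matching curves uninformative even if it works in diseased vessels. EDTA restores inhibition. Include 26 µM in all solutions, then test the drug and Angeli's salt with and without 3 mM cysteine, applied five minutes earlier. Evidence across preparations is limited, so trust a negative result only when Angeli's salt is inhibited in the same group. Either a rightward shift or a smaller maximal dilation constitutes inhibition, which supports HNO involvement but cannot prove it.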